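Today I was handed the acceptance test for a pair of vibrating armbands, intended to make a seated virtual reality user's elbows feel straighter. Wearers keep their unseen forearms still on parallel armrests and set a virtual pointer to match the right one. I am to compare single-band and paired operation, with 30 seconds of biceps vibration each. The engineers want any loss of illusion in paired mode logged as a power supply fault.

I need to swivel the left armrest outward about 90°, keeping its elevation, before blaming any electronics. With parallel forearms, vibrating the second biceps can cost about a fifth of the illusion, some 2–3°, even with perfect hardware. Pointing only to the right arm does not exclude the left arm's signals.

I will randomise both modes in both postures, allow baselines to recover, and compare the baseline-to-vibration shifts. A loss that largely vanishes on swivelling suggests perception, while one that persists warrants measuring the bands' output. The evidence is slim, so I will keep both postures as my check.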